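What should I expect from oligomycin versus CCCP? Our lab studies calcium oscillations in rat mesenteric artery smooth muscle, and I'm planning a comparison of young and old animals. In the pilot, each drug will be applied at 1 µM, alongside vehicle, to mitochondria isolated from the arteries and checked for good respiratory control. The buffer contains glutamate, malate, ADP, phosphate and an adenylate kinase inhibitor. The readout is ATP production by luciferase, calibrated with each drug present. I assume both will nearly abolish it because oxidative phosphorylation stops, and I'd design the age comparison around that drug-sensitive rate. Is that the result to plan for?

Should both drugs stop oxidative phosphorylation here? Yes. Oligomycin blocks ATP synthase, and CCCP dissipates the gradient that drives it. For a dilute suspension of isolated mitochondria, 1 µM is a reasonable dose of each. Their effects on oxygen consumption are opposite, but you are measuring ATP.

What else could keep the light rising? Glycolysis would in intact smooth muscle, but the cytosol is gone and no sugar is supplied. Adenylate kinase could make ATP from ADP, but it is inhibited. ATP contaminating the ADP would raise the starting signal without adding a continuing rate.

What about the matrix itself? Glutamate can yield 2-oxoglutarate, which supports phosphorylation at succinyl-CoA ligase without ATP synthase. Could that leave a large residual? I doubt it. With oligomycin, well-coupled mitochondria accumulate NADH, which slows 2-oxoglutarate oxidation. With CCCP, that oxidation can continue, but ATP synthase runs backwards and consumes matrix ATP. This route would matter more with both drugs together. You are applying them separately, so I expect little net output.

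Could the signal instead vanish while ATP is still being made? Interference with luciferase could do that, but calibration with each drug covers it. Hydrolysis under CCCP may hide a little synthesis, or even give a slightly negative slope. With little ATP present initially, that should be small beside the vehicle rate. Damaged mitochondria could leave too little activity to inhibit, but your respiratory control check addresses that.

Do the calcium oscillations complicate anything? Not in this preparation. The drugs can affect calcium differently in whole cells, but that signalling system is no longer intact.

So yes, I would plan with good confidence for both drugs to nearly abolish net ATP production. Run the pilot as designed and build the age comparison around the drug-sensitive rate.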